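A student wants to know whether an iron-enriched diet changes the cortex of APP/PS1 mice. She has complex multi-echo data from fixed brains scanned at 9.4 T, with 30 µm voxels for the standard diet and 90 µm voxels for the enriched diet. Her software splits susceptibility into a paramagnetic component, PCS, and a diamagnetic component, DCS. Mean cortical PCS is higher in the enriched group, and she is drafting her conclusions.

Question 1. What should she expect if the diet did nothing?

Answer. She should still expect higher PCS in the 90 µm group, along with lower |DCS|. Intuition says that opposing sources cancel in large voxels and both components weaken. With DECOMPOSE-QSM in this tissue, however, coarsening moves them in opposite directions, which imitates iron accumulation.

Question 2. How can she make the comparison fair?

Answer. She should denoise both groups' complex data and crop the controls' k-space to 90 µm at the original field of view. She must then redo unwrapping, background removal, inversion of each echo and decomposition, holding kernel sizes constant in millimeters. Blurring her existing maps would not reproduce what reconstruction does to coarse data.

Question 3. How can she tell how much the voxels contributed?

Answer. She can chart net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) in the same vessel-free control cortex at 30, 45, 60 and 90 µm. The trend rests on limited evidence, so its size must come from her own curves. Because PCS is not specific to iron, she should also stain for ferritin.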